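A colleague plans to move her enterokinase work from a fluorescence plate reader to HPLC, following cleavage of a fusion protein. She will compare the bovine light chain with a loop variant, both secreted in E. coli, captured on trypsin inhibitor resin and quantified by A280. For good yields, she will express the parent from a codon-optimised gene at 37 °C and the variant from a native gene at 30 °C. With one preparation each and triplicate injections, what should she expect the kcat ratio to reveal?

The same enterokinase light chain, produced with different codons or at different temperatures, can vary severalfold in apparent kcat even after active-site affinity purification. Switching to HPLC leaves that problem in place, since she still divides each preparation's maximum rate by its total protein. She could see a large ratio with a neutral mutation, or miss a real improvement. Triplicate injections will show only how repeatable the chromatography is.

The cause may be a changing share of functional enzyme, or batch variation amplified by fitting. She cannot apply a correction factor, because the direction depends on the variant and gene version, and reproducibility between preparations is unsettled. I would revise the work as follows.

1. Build the variant in the parent's coding background, and give both the same host, expression temperature, induction and purification.

2. Purify each protein from at least two separate cultures, so that there is a spread against which to judge the difference.

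3. Measure initial rates for all preparations in one interleaved series, with substrate concentrations well below and above Km. If the fusion protein cannot approach saturation, report only kcat/Km from the low-substrate slope divided by enzyme concentration.

4. Where material allows, count active sites with a burst titrant and calculate kcat as Vmax divided by active-site concentration. This corrects for inactive protein, but leaves Km shifts and poor fits untouched.

5. Calculate variant-to-parent ratios for both kcat and kcat/Km. In this enzyme Km often moves with kcat, so their quotient tends to shift less with production.

6. Repeat the pair at a second expression temperature, since even matched kcat ratios can reverse.

Her original conditions would suit a comparison of total activity per litre. To learn what the loop does, she should use the matched design and claim only a difference that exceeds preparation scatter at both temperatures.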